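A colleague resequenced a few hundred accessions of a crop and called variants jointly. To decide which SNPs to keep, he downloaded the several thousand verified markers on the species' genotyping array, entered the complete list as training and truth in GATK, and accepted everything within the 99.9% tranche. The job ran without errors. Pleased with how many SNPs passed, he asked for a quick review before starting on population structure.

That generous count may include many false SNPs. Even a genuine marker can be badly called in his sequencing data, and the model treats every training record as an example of quality. His tranche also allows only 0.1% of truth sites to be lost, so even a few percent of bad markers force a permissive threshold. He should select the markers from his raw calls, reject those with QD < 2, FS > 60, MQ < 40 or SOR > 3, and rerun recalibration on the raw callset with only the retained markers as training and truth.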